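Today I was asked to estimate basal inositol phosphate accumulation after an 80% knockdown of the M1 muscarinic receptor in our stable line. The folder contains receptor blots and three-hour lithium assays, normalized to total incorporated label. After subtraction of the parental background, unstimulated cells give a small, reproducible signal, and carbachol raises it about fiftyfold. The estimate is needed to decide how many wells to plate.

Can I scale the basal signal with the protein? That goes wrong when an abundant, strongly constitutive receptor such as US28 seems to push its pathway near the ceiling without ligand. Much of the protein is then surplus, and removing nine tenths can leave about half the output.

Here, though, carbachol raises the signal fiftyfold in the same assay. Basal activity therefore uses only about 2% of the output these cells can demonstrably reach. G protein, phospholipase C, and labeled substrate all have ample capacity left, so I have no reason to correct for saturation in the unstimulated wells.

I will use ordinary proportional scaling. With 20% of the receptor remaining, the expected reading is background + 0.2 × (untreated − background). This applies only to basal activity, since the carbachol response could have spare receptors.

My practical difficulty will be resolving a fifth of an already small signal. I will set the replicate number from the scatter between existing wells and put parental cells on every plate.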